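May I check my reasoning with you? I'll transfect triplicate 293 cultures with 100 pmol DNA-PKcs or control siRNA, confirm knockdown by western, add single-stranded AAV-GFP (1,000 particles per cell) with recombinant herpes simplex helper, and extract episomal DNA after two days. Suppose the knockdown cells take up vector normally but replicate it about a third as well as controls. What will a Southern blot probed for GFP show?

Let's put input and product side by side, since a GFP probe sees both. We add 1,000 genomes per cell, and perhaps a few hundred end up inside. Assuming our recombinant helper supplies Rep, as it must for this vector to replicate, two days should give roughly 10,000 to 100,000 copies per control cell. If we take 30,000 against 10,000 and add 300 input copies to each, the ratio moves only from 0.33 to 0.34. Input would need to rival the product to hide the difference, and its single strands also migrate separately from the duplex replicative forms.

Could infection itself alter DNA-PK? Herpes ICP0 can promote DNA-PKcs degradation, which might bring the controls closer to the knockdown. But both groups receive the same viruses, and we have supposed that a threefold replication difference exists under those conditions. This affects how far we generalise the biology, but it won't create or erase the difference on the blot.

Does anything run out or finish too soon? Silencing normally lasts several days, enough to cover the period when replication is established. Synthesis could level off as the herpes infection kills cells, but the slower cultures face about the same deadline, so they have little chance to catch up. By two days some cells will be loose, so we should collect those along with the attached ones.

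We should therefore see replicative monomer and dimer bands, at about the vector's duplex length and twice that, in both groups. In the knockdown lanes they should be roughly a third as intense, at the same positions, possibly with a faster-running single-stranded signal below. With equal cell equivalents loaded and an unsaturated exposure, the Southern should reflect the replication defect.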